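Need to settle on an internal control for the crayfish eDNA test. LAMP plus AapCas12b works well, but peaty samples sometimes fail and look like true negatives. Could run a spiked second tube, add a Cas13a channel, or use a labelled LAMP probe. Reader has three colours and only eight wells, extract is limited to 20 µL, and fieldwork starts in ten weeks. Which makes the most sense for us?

I'd use the labelled LAMP probe, detecting an unrelated synthetic spike in the same tube. It costs no extra wells or extract, whereas Cas13a adds transcription and temperature problems you don't need with ten weeks left.

Start around 1,000 spike copies with reduced control primers, and check that your crayfish detection limit holds. Activated Cas12b may cut the probe, so interpret the control only in crayfish negatives. If it's absent or late compared with clean water, call the sample inconclusive and rerun it diluted fivefold or after inhibitor cleanup. BSA at about 0.5 mg/mL often helps with peat.

Validate on your worst extracts spiked with a little crayfish DNA. If the duplex isn't working by week five, use the spiked second tube, which is dependable but halves throughput.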